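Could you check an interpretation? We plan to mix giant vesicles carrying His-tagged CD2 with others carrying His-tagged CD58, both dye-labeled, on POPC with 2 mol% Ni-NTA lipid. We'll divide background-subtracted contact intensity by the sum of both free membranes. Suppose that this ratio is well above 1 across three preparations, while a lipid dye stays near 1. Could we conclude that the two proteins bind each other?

Two overlapping membranes do look brighter, but your denominator already accounts for that. The subtler feature is that each protein also faces copies of itself. Confinement on membranes can turn slight self-attraction into adhesion, probably through many aligned molecules cooperating. Refolded, labeled class I peptide-MHC can accumulate at contacts this way with no receptor present, so it needs a baseline measured alone.

That confusion requires a protein that binds itself, however, and neither CD2 nor CD58 does so on these vesicles. They serve as negative controls separately and as the positive control together. So yes, read the enrichment as CD2 binding CD58, and report the mean across your three preparations as planned.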